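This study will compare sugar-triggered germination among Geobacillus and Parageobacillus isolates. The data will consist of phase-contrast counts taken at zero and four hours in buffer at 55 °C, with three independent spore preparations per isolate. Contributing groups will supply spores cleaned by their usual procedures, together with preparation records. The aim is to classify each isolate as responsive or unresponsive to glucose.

The conventional choice would be to heat-activate every stock identically and compare the means. That would confound isolate with cleanup history. Ethanol and heat each activate these spores, but heating ethanol-cleaned stocks nearly abolishes their sugar response.

Classification will therefore use only portions activated once. Eligible treatments are 50% ethanol for one hour at 25 °C with four subsequent water washes, or water cleanup followed by 100 °C for 30 minutes and ice. Isolates will be compared within a treatment. Stocks with unknown histories will be remade by four-day sporulation at 55 °C.

Because support for this rule comes from few strains, each isolate's three preparations will also be requested water-washed and split into untreated, ethanol-only, heat-only and ethanol-then-heat arms. All arms will be assayed with and without 100 mM glucose.

We will calculate p as dark plus grey spores divided by the n scored (100–150), with standard error √[p(1−p)/n]. Values under about 5% will be listed as below quantification. An isolate will be called unresponsive under these conditions only if both single-treatment arms fail.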